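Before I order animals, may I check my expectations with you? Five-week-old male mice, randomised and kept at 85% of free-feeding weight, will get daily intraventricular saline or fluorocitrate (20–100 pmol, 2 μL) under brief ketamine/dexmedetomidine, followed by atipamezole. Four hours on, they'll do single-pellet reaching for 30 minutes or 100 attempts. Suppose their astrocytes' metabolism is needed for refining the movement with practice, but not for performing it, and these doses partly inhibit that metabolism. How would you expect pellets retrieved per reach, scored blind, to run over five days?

Let's start with what moves the score. Pellets per reach reflects aim and grasp, so a mouse that simply reaches less doesn't automatically score worse. If astrocyte metabolism were irrelevant and the drug otherwise harmless, we'd see two overlapping, rising curves.

Could we get a false gap because fluorocitrate makes mice sluggish and they practise less? They would have to lose a substantial share of their attempts, day after day. But these mice are hungry, inhibition is partial, and 100 attempts in 30 minutes allows 18 seconds each, which leaves room for some slowing. We'd also see any shortfall directly in the attempt counts. Could anaesthesia hide a real gap? Atipamezole doesn't reverse ketamine, but four hours covers several ketamine half-lives in a mouse, and both groups receive it, so it is unlikely to flatten control learning.

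On your premise, we should expect similar success early on day one, followed by divergence. Saline mice should improve, very roughly from 15–25% to 35–45% by day five. Fluorocitrate mice should improve less, probably least at the higher doses, while still reaching and retrieving pellets. The signature is a shallower learning curve from a shared starting point, clearest over days three to five.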